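You might take a low carbon reading from a soil's heavy mineral fraction to mean that the minerals held little. But rinsing away the salt used to separate that fraction also removes carbon, probably by dispersing particles and dissolving organic matter. Any cleanup can take some target along with the nuisance.

That brings me to your project.

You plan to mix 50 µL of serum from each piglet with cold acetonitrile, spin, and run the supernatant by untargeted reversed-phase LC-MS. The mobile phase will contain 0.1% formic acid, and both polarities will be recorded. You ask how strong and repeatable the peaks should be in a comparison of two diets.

You too are purifying by throwing something away. Protein is your salt, and hydrophobic metabolites bound to it are probably your lost carbon. Expect clean extracts, but weaker, more scattered peaks than you could have, which may hide a dietary effect.

The soil can go unwashed, whereas your protein has to go, so your remedy differs. Bring the serum to 1% formic acid with 5.6 µL of 10% stock, vortex, and only then add 220 µL of cold acetonitrile. This lifts signal in both polarities and improves repeatability chiefly in positive mode. Weaker acid falls short, and neither your mobile phase nor acid added after the spin can substitute.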